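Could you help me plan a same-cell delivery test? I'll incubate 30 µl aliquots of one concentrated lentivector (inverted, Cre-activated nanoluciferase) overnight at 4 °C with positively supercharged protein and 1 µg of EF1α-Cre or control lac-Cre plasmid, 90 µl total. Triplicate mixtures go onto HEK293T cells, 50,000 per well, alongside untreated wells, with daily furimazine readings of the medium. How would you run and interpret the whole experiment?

The positively charged protein binds plasmid and lentiviral particles, helping them enter cells together. The reporter stays off until Cre flips it, so light requires both in one cell. EF1α drives Cre strongly in HEK293T cells, whereas the bacterial lac promoter is essentially silent.

Could unequal reporter integration mimic activation? Both arms share one vector stock, volume and DNA mass, so delivery should be similar, and modestly more inverted reporter would only add a little background.

Use equal protein in every mixture, add each to its well, and change the medium on one schedule throughout. Assay equal samples daily for about five days, at a fixed time after adding furimazine. Subtract untreated-well readings and plot both triplicate time courses and their ratio.

Successful delivery should lift EF1α-Cre well above lac-Cre from roughly day two or three, with the gap widening afterwards. The lac-Cre wells define leak, and overlapping curves mean no detectable co-delivery. A clear, sustained separation means that functional plasmid and lentivector reached the same cells.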